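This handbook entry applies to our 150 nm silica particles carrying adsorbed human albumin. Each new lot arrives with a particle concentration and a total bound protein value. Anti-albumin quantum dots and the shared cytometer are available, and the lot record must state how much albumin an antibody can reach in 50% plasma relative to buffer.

1. Raise particle concentration until side scatter separates from probe-only medium. Single particles are too faint, so each event must contain many.
2. Lock concentration, flow and gains, because the signal sums over those particles.
3. Verify that 5% of the buffer signal exceeds background. Plasma generally leaves only 5–20%, even after albumin depletion, so neither buffer staining nor total protein answers the question.
4. Prepare probe dilutions in buffer and depleted 50% plasma, and mix with particles for one hour at 37 °C. Read directly, since washing removes the environment being tested.
5. Subtract blanks, fit Hill curves and record the ratio of plateaus. A single probe dose might miss saturation.
6. Wash a plasma-exposed aliquot before staining in buffer. Recovery demonstrates retained epitopes, while failure calls for a gel.
7. Transfer a stained, washed aliquot into plasma. Preserved fluorescence rules out quenching.
8. Measure remaining soluble albumin, because competition also passes both controls.

Record hindered binding when both controls match buffer. Screening by loose proteins is an inference, and the expected range has limited support, so measure every lot.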